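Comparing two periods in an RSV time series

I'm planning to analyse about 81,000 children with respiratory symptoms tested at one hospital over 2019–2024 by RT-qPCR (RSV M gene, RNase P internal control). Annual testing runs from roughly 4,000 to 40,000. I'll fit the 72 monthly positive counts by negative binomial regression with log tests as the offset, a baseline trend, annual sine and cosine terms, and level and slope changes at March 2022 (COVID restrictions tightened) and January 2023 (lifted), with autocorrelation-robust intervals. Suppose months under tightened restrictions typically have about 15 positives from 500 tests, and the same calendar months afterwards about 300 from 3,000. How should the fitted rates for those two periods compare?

With log tests as the offset, your model describes positives per test. The restricted months run at 15/500, or 3%, and the later months at 300/3,000, or 10%. The twentyfold rise in counts thus splits into sixfold more testing and about 3.3-fold higher positivity. Comparing the same calendar months cancels the fitted seasonal terms.

If the fit came out misleading, one suspect would be the variance assumption, because robust intervals don't change how months are weighted in the estimates. A negative binomial model weights large and small months more evenly than a Poisson model does, which can shift individual level and slope coefficients. Reversing this comparison, though, would mean erasing a threefold gap between typical months. Counting noise on 15 positives is only about 26%, there are ten restricted months, and each period has its own level and slope. Reweighting is very unlikely to do that.

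The step that neither RNase P nor model diagnostics can check is who gets tested. Swabbing more mildly ill children during restrictions could dilute positivity, but explaining the whole gap would require about 70% of those tests to be additional RSV-negative children who would not be tested later. With symptomatic children throughout and much more testing afterwards, that is an unlikely explanation, although changes in case mix could affect the size of the difference.

Expect fitted rates of about 3 per 100 tests under restrictions and 10 per 100 afterwards, a ratio of roughly 3.3, or about 70% lower during restrictions. Calculate this from fitted values for matching months, since the January 2023 level coefficient describes only the immediate step, and report it as RSV positivity among tested children.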